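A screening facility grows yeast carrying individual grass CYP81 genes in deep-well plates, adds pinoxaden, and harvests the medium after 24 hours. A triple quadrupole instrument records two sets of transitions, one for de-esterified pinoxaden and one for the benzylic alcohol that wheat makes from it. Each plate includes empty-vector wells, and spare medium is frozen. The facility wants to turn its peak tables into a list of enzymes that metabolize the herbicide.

The right acquisition list follows from what happens to a molecule before it reaches the detector.

1. Hydrolysis removes pinoxaden's ester, leaving a compound with [M+H]+ 317.186.
2. The P450 hydroxylates its aryl methyl group. Adding oxygen, 15.995 Da, gives the alcohol at 333.181.
3. Losing two hydrogens gives the aldehyde at 331.165. Yeast reductases can reverse this step.
4. Gaining another oxygen gives the acid at 347.160. This step is effectively irreversible, so over a day it can empty both preceding pools. Whether the P450 or host enzymes drive it is unsettled.
5. A triple quadrupole records only the transitions requested. A well containing acid but no alcohol therefore looks inactive, and reprocessing cannot recover the missing signal.

It follows that the frozen medium must be reinjected. Include precursors 317.2, 333.2, 331.2 and 347.2, with the acid as the leading prediction. Choose its transitions from a product-ion scan or a standard, and allow enough dwell time for weak peaks. Accept a hit when the confirmed acid exceeds the empty-vector signal. This supports initial hydroxylation, without showing that plants accumulate the acid.

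The prediction rests on narrow evidence, so check the route in your plates. Sample at 1, 3 and 6 hours for transient alcohol, and give alcohol to empty-vector wells to see whether the host finishes the oxidation.

A signal also requires working enzyme that the substrate can reach. Tralkoxydim turnover demonstrates function but cannot validate a negative for another herbicide. Retest blank wells as microsomes, and keep microsomal negatives in the live screen, since either format can miss activity. Where they disagree, match doses and measure uptake. Report the plate results as turnover, reserving specific activities for microsomes with quantified P450.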